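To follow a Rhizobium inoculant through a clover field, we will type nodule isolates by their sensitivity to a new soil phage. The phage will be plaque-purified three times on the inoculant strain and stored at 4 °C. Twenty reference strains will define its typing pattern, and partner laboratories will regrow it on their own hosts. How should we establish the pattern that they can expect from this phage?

This scheme treats a reagent as a single entity because of the way it was prepared. If a living reagent has two components, it reacts with anything that either recognises, and regrowing it under new conditions can drop one of them. Your reference pattern could therefore be two patterns superimposed. A partner whose host supports only one member would obtain a narrower one, and might misclassify nodules that contain identical bacteria.

Three plaque purifications can leave two unrelated phages together, although how often is unknown. The pattern describes only your stock until purity has independent support. Before distributing it, assemble its sequence reads de novo and examine all well-covered contigs. Measure capsids and whole tails on many intact particles by electron microscopy. Should there be two genomes and two distinct tail lengths, compare the ratio of tape measure gene lengths with the ratio of tails to pair them provisionally. Identify plaques on each sensitive reference strain by genome-specific PCR, alongside uninfected lawn. If the stock is mixed, try separating it on different hosts, then verify and retype each member before sending it out.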